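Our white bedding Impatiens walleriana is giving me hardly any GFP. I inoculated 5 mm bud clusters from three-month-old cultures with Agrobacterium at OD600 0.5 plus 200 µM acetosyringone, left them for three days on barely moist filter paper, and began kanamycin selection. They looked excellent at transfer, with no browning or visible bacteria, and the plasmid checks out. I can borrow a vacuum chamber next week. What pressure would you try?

Leave the chamber for now and double your co-culture to six days. Three days is usually too brief for this tissue, whereas six or seven can bring expression to roughly three clusters in ten. People stop early to avoid overgrowth, but paper as dry as yours can prevent that for up to ten days. Your clean, healthy buds suggest you have time to spare.

Keep the same inoculum, immerse for 30 minutes, and remove the suspension. Set ten clusters in each 100 mm dish, on paper with about 40 µL of medium and no agar beneath. Hold them at 24°C without light, making sure they neither dry out nor become overgrown. On day six, shift them directly to multiplication medium with kanamycin at 50 mg/L and carbenicillin at 250 mg/L.

Support for the exact day is modest, so include three-, five-, seven- and nine-day groups, with four dishes per duration, and run it twice. Read GFP at one common time after inoculation. Consider vacuum only if the longer periods also disappoint.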